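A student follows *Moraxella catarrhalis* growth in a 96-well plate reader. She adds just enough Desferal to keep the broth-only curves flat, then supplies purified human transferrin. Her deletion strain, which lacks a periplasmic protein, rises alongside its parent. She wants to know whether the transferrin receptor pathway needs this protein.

**What do the flat curves establish?**

They show only that the broth's own iron is unavailable. Added transferrin probably releases some iron that other transporters capture, so even an essential pathway gene could look dispensable.

**How should she set the chelator?**

She should titrate it in broth with transferrin present, accepting concentrations where a mutant lacking the receptor TbpA stays flat and the parent thrives. Agar thresholds may not transfer.

**Where should she retest her deletion?**

She should use both ends of that range, because severe restriction can make a merely helpful gene appear essential.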